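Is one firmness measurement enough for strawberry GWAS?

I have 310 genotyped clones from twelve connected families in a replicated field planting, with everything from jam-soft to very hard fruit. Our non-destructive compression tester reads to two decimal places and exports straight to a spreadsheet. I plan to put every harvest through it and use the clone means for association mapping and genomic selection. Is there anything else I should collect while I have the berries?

Yes, collect two hand scores and treat them as your main traits. Despite those decimals, compression can reveal far less genetic variation than trained fingers. After each instrument reading, have jointly trained assessors grade skin by thumb rub and flesh by gentle squeeze, each from 1 to 9. Analyze them separately, since loci can affect the tissues differently. This has not been widely tested, so check heritability and cross-validated genomic prediction in your families. Stop scoring only if the tester performs at least equally on both. A positive correlation with the grades won't tell you that.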